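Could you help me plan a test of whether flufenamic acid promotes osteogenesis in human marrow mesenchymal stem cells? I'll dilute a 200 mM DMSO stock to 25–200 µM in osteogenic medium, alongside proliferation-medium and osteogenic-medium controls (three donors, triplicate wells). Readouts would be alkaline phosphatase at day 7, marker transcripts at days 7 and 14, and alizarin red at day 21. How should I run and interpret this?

If this experiment misled despite well-behaved controls, the cause would probably be something present only in the treated wells. DMSO is one candidate, since it can influence differentiation and neither control contains it. However, the dilutions give only 0.0125% at 25 µM and 0.1% at 200 µM. Substantial effects are more typical at several tenths of a percent and above, so solvent is unlikely to create or hide a clear response, especially at the lower doses. Equalizing it is easy.

The other candidate is cell loss. Toward 200 µM, flufenamic acid can affect ion channels and uncouple mitochondria, although serum binding reduces exposure. Fewer cells would give less alkaline phosphatase and mineral, resembling specific inhibition of differentiation. This is plausible at the top dose over three weeks, but the range extends eightfold lower, and measuring cell number would expose it.

The plan is therefore sound. Use 25, 50, 100 and 200 µM, bring all wells to 0.1% DMSO, and renew drug and medium every two to three days. Normalize alkaline phosphatase to DNA or protein, measure RUNX2 and ALPL alongside later markers such as IBSP and BGLAP, and quantify extracted alizarin red with parallel cell counts. Compare each dose with the same donor's osteogenic control, using proliferation medium to confirm induction. Concordant increases in enzyme activity, transcripts and mineral across donors would support enhanced osteogenesis in vitro at that dose. A high-dose decline accompanied by cell loss would indicate toxicity or growth inhibition without undermining a lower-dose benefit.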